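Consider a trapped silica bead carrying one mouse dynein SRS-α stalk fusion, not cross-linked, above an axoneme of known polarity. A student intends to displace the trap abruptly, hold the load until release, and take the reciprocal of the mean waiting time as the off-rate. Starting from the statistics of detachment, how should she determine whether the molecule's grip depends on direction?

Assume that, for each direction, release depends only on the present force, at rate k(F). At constant load, survival is exp(−kt), which justifies her reciprocal mean.

That assumption needs an independent test. This fusion releases faster forward under jumps but shows no detectable asymmetry under slow ramps, which jump lifetimes alone could never reveal.

Let force instead rise at rate r(F). The surviving fraction obeys dS/dt = −kS, so dS/dF = −kS/r. The rupture-force density is p = −dS/dF, giving

k(F) = r(F)p(F)/S(F).

Thus ramps and jumps should return the same rate if force alone governs release and both sample it faithfully. A mismatch does not identify which condition failed.

She should therefore also ramp the same preparation, sweeping the stage both ways under a fixed trap at a nominal 5.6 pN/s. She keeps attachments starting at zero force, fits their final 200 ms for r, and applies the formula above 0.5 pN. Only forces well sampled by both assays can decide the comparison. Within that range, she uses jumps if rates match, and otherwise reports both sets as protocol-dependent asymmetry.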